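What a sample experienced before reaching our facility can govern how it performs here.

Rat visceral fat illustrates this. In culture, the hormone angiotensin II lowers its expression of a fat-processing enzyme, provided that it came from fed animals at a suitable hour. Fat from fasted donors seems unresponsive under identical culture conditions, probably because a signalling protein is scarce.

B16F10 mouse melanoma cells offer another example. Once crowded, they darken and form smaller or fewer tumours after injection, probably having shifted towards a slower-growing state. A viability count does not reveal the problem. In both cases, a sound assay disappoints because of what preceded it.

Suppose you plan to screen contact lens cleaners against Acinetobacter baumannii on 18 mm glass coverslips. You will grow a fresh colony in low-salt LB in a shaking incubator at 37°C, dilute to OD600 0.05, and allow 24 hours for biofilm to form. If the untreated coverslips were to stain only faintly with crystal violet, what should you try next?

Look upstream, where the cells acquire a state that dilution may leave intact. Your starter is the donor animal or the melanoma dish, and your OD reading, like the viability count, says nothing about readiness. Faint staining could lead you to discard a perfectly good strain. The remedy differs, however, because neither feeding nor thinning the culture is the adjustment needed here.

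For A. baumannii, starters grown without shaking give much more biofilm on glass at 24 hours than shaken starters at equal OD. Try this before extending incubation or changing strains. Let the starter stand for about 24 hours at 37°C, mix it only at harvest, and dilute promptly to 0.05. Avoid refreshing it on the shaker, which could undo the benefit. Run at least three independent cultures each way, matched for age, and divide the blank-corrected static signal by the shaken one to estimate your gain. Then use one starter condition throughout the screen.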